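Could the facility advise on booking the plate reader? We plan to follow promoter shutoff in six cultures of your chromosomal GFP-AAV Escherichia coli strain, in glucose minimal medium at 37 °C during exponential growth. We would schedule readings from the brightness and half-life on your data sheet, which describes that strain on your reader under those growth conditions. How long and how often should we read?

Whenever a schedule rests on a listed value, I ask what it was measured in, because values moved between unlike systems pull predictions toward the original. Tag figures from plasmids can promise a signal that AAV wipes out at single copy, probably by destroying the protein before it matures. Labs' findings are mixed, so new chromosomal constructs should be checked, starting with the milder ASV.

Your figures, however, come from the very strain, instrument and conditions you will use. Nothing is being transferred, and the sheet already supplies that check. Keep AAV and schedule as usual. Book time for a baseline plus about three listed half-lives after shutoff, take roughly four readings per half-life, and subtract background and normalise to optical density.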